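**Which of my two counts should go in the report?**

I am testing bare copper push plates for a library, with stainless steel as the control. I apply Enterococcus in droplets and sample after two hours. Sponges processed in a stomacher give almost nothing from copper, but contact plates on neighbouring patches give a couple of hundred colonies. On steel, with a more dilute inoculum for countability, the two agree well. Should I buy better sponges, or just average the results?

The telling detail is that your methods agree on steel. A sponge that merely trapped cells would do so on both metals. On copper, direct contact can give 100–1,000 times more colonies than sponges or swabs, most likely because damaged cells recover on gel but die when rubbed off and stomached. New sponges are unlikely to help, and an average would describe neither measurement.

Here is what I would do.

1. Decide what the report is for. Sponges are closer to standard efficacy tests, which recover cells into liquid. Contact plates reveal more of the cells that can still grow.
2. Use both methods on separate, equal areas of each metal. Match exposure time, medium and incubation. Use the same inoculum where you can, and scale counts to a common inoculum where steel would be uncountable.
3. Plate all the sponge liquid, filtering it if necessary, or enlarge the sampled areas. A blank means below detection, so any gap calculated from it is a lower bound.
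4. Calculate G = mean log10(contact count) − mean log10(sponge count) for each metal. Steel shows the ordinary collection difference, and G(copper) − G(steel) estimates the extra effect of copper. A large G on steel would point to a collection fault.
5. Calculate efficacy as mean log10(steel count) − mean log10(copper count), once per method. Report both with their labels, and expect copper to look less impressive by contact.
6. If your media differ, split one eluate between them. This tests for a medium effect, though that is unlikely to explain so large a gap.

ATP readings or live/dead staining can add support, but they will not prove revival. The evidence covers only a few strains and copper products under short, wet exposures, and the gap varies widely. Measure it on your own product, and expect that it may be smaller on real library doors.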